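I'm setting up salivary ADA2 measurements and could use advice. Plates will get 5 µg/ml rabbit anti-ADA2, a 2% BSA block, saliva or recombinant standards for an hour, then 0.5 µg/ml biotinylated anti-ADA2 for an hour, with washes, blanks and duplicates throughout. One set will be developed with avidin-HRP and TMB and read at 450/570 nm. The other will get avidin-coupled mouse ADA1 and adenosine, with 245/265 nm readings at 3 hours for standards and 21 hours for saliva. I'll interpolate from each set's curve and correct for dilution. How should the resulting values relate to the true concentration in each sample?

The HRP values should be close to the true concentrations, but the ADA1 values will be too high, by roughly sevenfold if the reaction stays linear.

In the HRP set, standards and saliva go through the same binding and development steps, so equal signals represent about equal amounts of ADA2 within the curve's range.

In the ADA1 set, the bound enzyme keeps converting adenosine to inosine, raising the 245/265 ratio. The signal therefore depends on both the amount of enzyme and how long it has worked. Your saliva wells get 21 hours and your standards get 3, so a sample containing 1 ng/ml will convert about as much adenosine as a 7 ng/ml standard and be assigned that value. Blanks, duplicates and dilution correction will not remove this error.

The factor will not be exactly seven. ADA1 may lose activity overnight, and the reaction slows as adenosine is consumed, both of which reduce the overestimate. Concentrated samples may exhaust the substrate and bunch together at the plateau, where they cannot be quantified. Below that plateau the rank order should survive, but simply dividing by seven would be unreliable.

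Read the standards and saliva at the same elapsed time on the same plate. If saliva needs 21 hours for sensitivity, extend the standards to lower concentrations and read those and the blanks at 21 hours too, keeping the plate sealed against evaporation. Since the UV reading does not stop the reaction, you can read every well at both times and interpolate each sample from the matching curve on which it falls in range. The two detection methods should then agree reasonably well.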